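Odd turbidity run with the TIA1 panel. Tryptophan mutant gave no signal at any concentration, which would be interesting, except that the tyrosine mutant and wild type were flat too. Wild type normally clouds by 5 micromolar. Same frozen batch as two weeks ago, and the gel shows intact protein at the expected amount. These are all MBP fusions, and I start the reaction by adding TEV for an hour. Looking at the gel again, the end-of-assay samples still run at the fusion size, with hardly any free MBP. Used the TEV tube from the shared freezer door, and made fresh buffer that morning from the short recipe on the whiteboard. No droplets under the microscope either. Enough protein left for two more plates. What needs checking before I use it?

Check the TEV first. The fusions weren't cleaved, so MBP kept everything soluble, and this run says nothing yet about the tryptophan mutant. My best bet is that the shared tube has lost activity from repeated warming in the freezer door. The other candidate is the buffer, so compare the whiteboard recipe with your notes from two weeks ago. It may omit the DTT or TCEP that keeps TEV, a cysteine protease, active. Also check the pH and salt, and whether it includes zinc, which inhibits TEV.

You can separate these in an afternoon with very little protein. Set up four 20 microliter wild-type digests, crossing the shared TEV and a trusted aliquot with the whiteboard buffer and your previous buffer, freshly made. Add a no-TEV control. Use 5 to 10 micromolar fusion and your usual temperature and TEV ratio, or about 1:20 by mass if unsure. After an hour, look for droplets and run a gel, sampling the whole mixed reaction because cleaved TIA1 can settle.

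If only the trusted TEV cuts, replace the shared tube. If both cut only in the old buffer, go back to that recipe, typically with 1 mM fresh DTT. If all four cut, the original run probably had a pipetting or dilution error. If none does, try the TEV on another fusion with a TEV site. Cleavage of that control would point to your protein, so spin a fresh aliquot and try more enzyme for longer. If you get good cleavage but no droplets, look at the final salt, pH and any crowder or RNA the short recipe left out.

Commit a plate only once wild type is mostly cleaved and clouds at 5 micromolar again. Include wild type on it and keep end-point gel samples for each variant, since a flat mutant only counts if it was cut equally well. Freeze your own single-use aliquots of the working TEV at minus 80 so both plates get the same enzyme.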